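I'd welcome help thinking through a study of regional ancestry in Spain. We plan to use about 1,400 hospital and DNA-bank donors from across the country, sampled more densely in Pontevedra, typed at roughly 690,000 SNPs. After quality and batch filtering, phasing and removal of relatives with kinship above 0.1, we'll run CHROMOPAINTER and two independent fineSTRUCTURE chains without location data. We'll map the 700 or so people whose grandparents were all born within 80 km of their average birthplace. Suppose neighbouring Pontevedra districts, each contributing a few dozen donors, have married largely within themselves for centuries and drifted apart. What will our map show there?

I picture a chromosome segment passing down through one Pontevedra district. Each generation it usually stays local, and over centuries its copies accumulate among neighbours. Recombination shortens it, but after twenty generations shared pieces still span roughly a few centimorgans, covered by hundreds of these SNPs. CHROMOPAINTER should readily detect that sharing. A donor's recent move changes nothing, since the map uses grandparental birthplaces.

I do wonder whether dense sampling could make Pontevedra look unusually subdivided. More donors give more power, but would not sort a freely mixing population into geographically coherent groups when the algorithm never sees locations. Here the drift is real, and a few dozen donors per district should suffice. Batch effects would have to survive filtering and track grandparental districts to imitate it, which seems unlikely.

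I expect the map to show several small, compact clusters in Pontevedra, largely matching districts or groups of adjacent districts, with some overlap at their edges and broad agreement between chains. These would reflect real local endogamy and drift, without requiring different ancient origins. Much of Spain will probably show broader clusters, although equally fine structure could go undetected where sampling is thin.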